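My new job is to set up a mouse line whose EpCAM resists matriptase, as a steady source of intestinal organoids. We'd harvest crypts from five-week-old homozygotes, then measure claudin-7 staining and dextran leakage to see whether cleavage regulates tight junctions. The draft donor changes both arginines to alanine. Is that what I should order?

No, because those homozygotes die at two to three weeks with knockout-like gut leakage, before my harvest. Normal EpCAM abundance and membrane staining wouldn't alert me. R80Q or R80L blocks most excess cleavage and allows two to three months of life, though I must still expect colonic damage and some leak. Before banking organoids, I'll compare survival, plus three-week histology and permeability, against wild-type littermates, Epcam knockouts and intestinal matriptase knockouts. I'll order R80Q and keep it only if it stands clearly apart from the Epcam knockout.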